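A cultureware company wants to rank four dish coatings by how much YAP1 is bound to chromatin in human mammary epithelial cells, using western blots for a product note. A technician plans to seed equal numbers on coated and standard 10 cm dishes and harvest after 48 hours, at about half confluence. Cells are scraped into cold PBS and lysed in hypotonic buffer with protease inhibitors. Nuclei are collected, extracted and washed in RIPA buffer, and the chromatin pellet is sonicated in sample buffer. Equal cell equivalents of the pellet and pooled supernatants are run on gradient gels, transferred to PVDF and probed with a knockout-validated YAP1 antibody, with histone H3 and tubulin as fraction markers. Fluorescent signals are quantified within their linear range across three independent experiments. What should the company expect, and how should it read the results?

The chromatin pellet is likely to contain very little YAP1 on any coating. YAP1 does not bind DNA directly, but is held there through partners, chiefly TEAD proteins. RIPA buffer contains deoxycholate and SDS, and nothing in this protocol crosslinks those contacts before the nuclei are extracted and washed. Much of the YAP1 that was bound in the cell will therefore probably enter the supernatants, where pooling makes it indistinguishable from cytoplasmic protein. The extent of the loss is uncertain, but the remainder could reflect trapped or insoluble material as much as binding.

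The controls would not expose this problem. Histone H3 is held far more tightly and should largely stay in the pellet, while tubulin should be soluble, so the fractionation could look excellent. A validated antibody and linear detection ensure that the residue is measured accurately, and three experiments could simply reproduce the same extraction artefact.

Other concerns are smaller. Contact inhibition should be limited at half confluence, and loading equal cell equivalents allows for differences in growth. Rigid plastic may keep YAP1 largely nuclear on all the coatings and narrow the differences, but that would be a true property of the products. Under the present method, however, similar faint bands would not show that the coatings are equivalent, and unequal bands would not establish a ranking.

What would keep YAP1 where it was in the living cell until the pellet is collected? A milder buffer might lose less, but any lysis dilutes the free protein, and a reversibly bound protein can then leave during each wash. The contacts therefore need to be fixed before the cells are opened.

The company should rinse away the medium and treat the attached cells with a permeable, cleavable protein crosslinker such as DSP. It can then quench with Tris, fractionate, and reduce the samples only when preparing them for the gel. Since the loss may vary between laboratories, a pilot should compare crosslinked and untreated dishes to show how much washes out here. Matched cultures should also be examined by immunofluorescence. Nuclear staining does not prove binding, but bright nuclei alongside an empty pellet would warn that protein may still be escaping.

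Coatings should be ranked on crosslinked pellet signal only where the differences exceed the variation between experiments and are compatible with the imaging.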